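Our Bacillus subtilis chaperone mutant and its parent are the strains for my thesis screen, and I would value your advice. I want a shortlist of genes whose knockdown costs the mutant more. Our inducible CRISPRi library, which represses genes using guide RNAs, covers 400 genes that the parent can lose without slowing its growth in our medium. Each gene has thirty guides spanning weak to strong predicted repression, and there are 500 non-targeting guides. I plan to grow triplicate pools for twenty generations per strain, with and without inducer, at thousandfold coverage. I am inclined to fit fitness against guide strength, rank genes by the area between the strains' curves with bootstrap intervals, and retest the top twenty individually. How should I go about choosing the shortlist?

The library contains 12,500 guides, so thousandfold coverage means carrying 12.5 million cells through each transfer, well under a millilitre of growing culture. Each bottleneck adds about 3% sampling error per guide, and several transfers plus sequencing might bring that to 10%. A 5% growth cost over twenty generations loses one doubling and halves a guide's abundance. With thirty guides and three replicates, drift is far too small to obscure such effects.

The mutant may grow more slowly or tolerate dCas9 induction less well. Matching generations gives both strains the same opportunity for depletion, while any general burden also falls on the 500 non-targeting guides. Their average fixes the baseline about twenty times more precisely than one guide could, so shared costs should cancel.

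Repression might also differ between strains, and predicted guide strength is imperfect. For a gene with a steep fitness curve in the parent, a small shift in repression could open a large, misleading area between curves. Here, however, the parent tolerates complete loss of every target, so its curves should lie near zero cost throughout. Shifting a flat curve sideways changes nothing, and a drop in the mutant therefore indicates a real additional need. Prediction errors will smooth that drop, but the same guides serve both strains, so they should not manufacture one.

Repression can extend to downstream genes in an operon, and occasional guides act off target. One aberrant guide supplies only about a thirtieth of a gene's data and will tend to widen its bootstrap interval. An operon effect still identifies a locus whose knockdown costs the mutant more, which is sufficient at the shortlist stage.

The proposed approach is very likely to give a useful shortlist, so proceed with it. Rank genes by the area in the direction of greater cost to the mutant, use the bootstrap intervals to judge how firm each position is, and retest the top twenty individually.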